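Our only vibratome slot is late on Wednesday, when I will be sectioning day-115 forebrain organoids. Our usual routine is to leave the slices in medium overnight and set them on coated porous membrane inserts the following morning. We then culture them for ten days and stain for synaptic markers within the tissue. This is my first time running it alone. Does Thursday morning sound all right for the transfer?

Yes, Thursday morning is fine. Waiting becomes a concern when slices float for days and are then expected to grip coated glass, which is why that work calls for plating within hours of cutting. Yours are going onto coated porous membranes after a single night, and overnight recovery works with that support. Section on Wednesday, leave the slices in medium in the incubator, and transfer those with healthy rims the next morning using a wide-bore tip. Confirm at the first feed that they have stayed in place, and continue your normal routine.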